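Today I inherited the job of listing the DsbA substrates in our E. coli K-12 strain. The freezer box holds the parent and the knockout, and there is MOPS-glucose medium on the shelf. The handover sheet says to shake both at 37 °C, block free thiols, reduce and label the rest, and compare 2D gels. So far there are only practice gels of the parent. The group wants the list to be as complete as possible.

If completeness is the goal, I need to ask what would hide a substrate. For a stable protein, the reduced fraction is roughly oxidation half-time / (oxidation half-time + doubling time). If air oxidizes it with a five-minute half-time and cells double hourly, under a tenth stays reduced in the knockout. I would miss it, however well I matched the flasks.

So I'll also grow both strains in screw-cap tubes, filled to the brim and sealed. I'll inoculate lightly and read growth from spares. At OD600 0.4, or earlier if growth slows, 1.8 mL goes straight into 200 µL of ice-cold 100% (w/v) TCA for at least 20 minutes.

After labeling, I'll normalize to EF-Tu, GapA, AhpC and GroEL, then compare label per protein, parent over knockout, within each oxygen condition. A repeatable 1.5-fold difference makes a candidate.

The air mechanism is only inferred, so OmpA is my check. If it stays oxidized in the sealed knockout, I'll look for bubbles, oxidants in the medium or slow handling.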